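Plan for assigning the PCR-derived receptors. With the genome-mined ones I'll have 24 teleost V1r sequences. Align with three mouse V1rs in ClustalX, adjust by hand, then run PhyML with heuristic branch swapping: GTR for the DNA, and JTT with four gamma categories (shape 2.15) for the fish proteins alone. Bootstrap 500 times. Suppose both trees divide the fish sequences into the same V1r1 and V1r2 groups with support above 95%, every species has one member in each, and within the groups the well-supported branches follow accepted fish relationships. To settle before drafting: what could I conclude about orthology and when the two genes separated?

The inference rests on one deep split repeated across twelve species, so the question is whether any step could manufacture it. Primers overwrite the sequence at their binding sites and could make products of one primer pair look alike, so those stretches should be trimmed. Polymerase errors add scattered changes, mostly lengthening terminal branches, while carry-over or chimeras would produce suspiciously identical or misplaced sequences. None of these would plausibly generate two groups that each follow fish relationships, and the genome-mined sequences never passed through these primers.

The heuristic search could stop at a local optimum that depends on its starting tree. To change the conclusion, however, a better tree would have to mix members of the two groups. With only 24 fish sequences, support above 95% and agreement between DNA and protein searches, that is very unlikely. Local optima mainly rearrange short, weak branches, on which nothing here depends. Likewise, hand adjustment and the exact gamma shape might alter branch lengths but are unlikely to create this split.

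The mouse sequences serve to root the DNA tree, but they are distant and need not lie outside the duplication, since they could descend from one of the two copies. The protein tree is unrooted. This limits how far back the event can be placed, although one duplication remains much the simplest explanation for two parallel copies of the species tree.

The supposed result would therefore support V1r1 genes being orthologous to one another, V1r2 genes being orthologous to one another, and the two groups being paralogous. They separated by a duplication before the last common ancestor of the sampled teleosts, and both were retained in every species examined. That is a minimum age. It does not establish an origin in the teleost genome duplication, the order relative to the fish–tetrapod split, or one-to-one orthology with any mouse receptor.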